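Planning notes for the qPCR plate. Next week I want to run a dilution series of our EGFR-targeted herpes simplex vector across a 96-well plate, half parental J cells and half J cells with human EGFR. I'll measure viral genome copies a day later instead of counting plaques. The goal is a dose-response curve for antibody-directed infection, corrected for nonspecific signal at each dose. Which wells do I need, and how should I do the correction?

Most people would start by subtracting the parental curve from the engineered curve. That would give me the gain from human EGFR, but it would discard some antibody-directed infection too. This virus replicates in parental J cells, with yields around a hundredth of those in the engineered line, and cetuximab brings that to background. It probably gets in through hamster EGFR. Counting genomes won't change that biology.

Above all, then, I need blocked wells on both halves of the plate. At each dose I'll have no antibody, cetuximab, and a matching amount of isotype. Cetuximab goes in at 83 µg/mL an hour early and stays for the 1.5-hour exposure and the next 24 hours. I'll look up which antibody the vector carries, since its free form is the ideal blocker, and stain spare parental cells for EGFR.

I'll read the parental half first. If only the blocker lowers the copy number, there is a specific endogenous target, though naming it definitively would take a knockdown or knockout. If isotype lowers it too, I'll suspect a nonspecific antibody effect. If nothing moves, I can accept it as background only with a blocker that works on the engineered half and either matches my targeting antibody or is known to block hamster EGFR.

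Next I have to show that the block is complete, because leakage in the engineered wells could outweigh the whole parental residual. A second plate will hold a blocker titration and a control vector bearing an irrelevant antibody. I want inhibition to level off near that control's signal.

If the block proves complete and specific, my first calculation will be unblocked minus blocked copies, within each line at each dose. Copies after replication needn't track entry proportionally, so I'll label the axis "blockable genome yield" and plot a curve for each line.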